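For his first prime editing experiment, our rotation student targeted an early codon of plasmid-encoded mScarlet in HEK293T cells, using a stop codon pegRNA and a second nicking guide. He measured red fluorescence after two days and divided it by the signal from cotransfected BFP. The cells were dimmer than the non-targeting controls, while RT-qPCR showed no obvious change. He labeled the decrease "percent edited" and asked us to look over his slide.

Reporter protein can fall simply because a nickase is targeted to its gene, even when no edit is written and transcript levels hold steady. His decrease therefore probably overstates editing, and the RT-qPCR offers no reassurance. BFP accounts for delivery, while his control guide never sends the editor to mScarlet.

We asked him to relabel the slide "protein reduction; editing unmeasured and probably lower" and rerun the experiment with one more matched group. It should contain both of his guides and Cas9 H840A nickase with no reverse transcriptase.

At 48 hours, he should take DNA alongside the fluorescence reading and deep-sequence the target. "Percent edited" then means the percentage of all aligned reads with precisely the intended change, with indels shown apart.

Taking N, K and P as the normalized non-targeting, nickase and prime-edited signals, he can plot total loss (1 − P/N) beside background (1 − K/N). The quantity 1 − P/K is a rough, unvalidated estimate of editing-associated loss. If it disagrees with the reads across replicates, the sequenced value belongs on the slide.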